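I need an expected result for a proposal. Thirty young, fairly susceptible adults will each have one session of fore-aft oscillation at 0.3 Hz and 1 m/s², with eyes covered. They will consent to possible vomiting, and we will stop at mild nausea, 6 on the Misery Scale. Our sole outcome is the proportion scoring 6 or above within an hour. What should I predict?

A cutoff partway up a symptom scale makes me ask whether anything relies on people remaining there. Grades give order without timing, and under this motion mild nausea can become retching or vomiting within 30 seconds. That misleads anyone who takes the stopping score as the worst that participants experience.

To distort a result, though, the jump has to change what gets counted. Your outcome is simply whether someone gets to 6 or above. A person who reaches 6 and recovers counts once, as does a person who vomits moments later or leaps from 5 to 9. Such jumps may well happen, but they cannot move your proportion.

Predict about two thirds, or 20 of the 30, and call it approximate because the supporting evidence is limited. Run the sessions as planned, and report the proportion with an ordinary binomial confidence interval.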